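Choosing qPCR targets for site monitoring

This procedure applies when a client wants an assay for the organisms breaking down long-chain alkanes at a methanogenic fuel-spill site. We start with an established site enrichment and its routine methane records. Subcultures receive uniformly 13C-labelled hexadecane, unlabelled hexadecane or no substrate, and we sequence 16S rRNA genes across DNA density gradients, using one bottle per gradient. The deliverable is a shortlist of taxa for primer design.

Most people would first schedule one harvest from the routine records. However, labelled hexadecane cultures can run many weeks late, far beyond what ordinary isotope effects suggest. An early harvest can hide the degrader and send primer design after the wrong taxon.

1. Find the usual time T to target conversion, and quote up to 2T for incubation, so that deadlines do not force the harvest.
2. Track methane and stop each treatment at that target, which aligns growth stages. Conversion is background-subtracted methane over theoretical yield, 12.25 moles per mole of hexadecane.
3. If tracking is impossible, collect controls at 0.9T, T and 1.15T, and labelled bottles at 1.05T, 1.4T and 1.7T. The wider spread covers both no delay and a long one. Evidence is slim, so substitute this culture's labelled timings once known.
4. Measure conversion before extraction and pair bottles on it, because age may mislead.
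5. Shortlist only taxa enriched in heavy fractions over their paired control. Flag plateau samples, since cross-feeders make misleading assay targets.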